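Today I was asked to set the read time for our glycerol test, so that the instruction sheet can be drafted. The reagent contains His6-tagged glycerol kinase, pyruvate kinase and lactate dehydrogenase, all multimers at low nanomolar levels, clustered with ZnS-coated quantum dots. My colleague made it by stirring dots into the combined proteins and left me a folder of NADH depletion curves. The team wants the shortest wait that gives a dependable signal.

The read time depends on flux, and these curves may come from a needlessly slow reagent. Tags bind fast and stay bound, so addition order probably determines each enzyme's neighbors. Pathway order tends to beat premixing, while reverse order falls behind both. The evidence is narrow and other labs have mixed results, so I will check before naming a time.

1. I will start with buffer and dots, then add glycerol kinase, pyruvate kinase and lactate dehydrogenase in turn, mixing gently and waiting 10 minutes after each. This is the essential change.
2. In another tube I will alternate a third of the dots with each successive enzyme, dots first, spacing additions by 10 minutes. New surface may improve flux again.
3. I will include premixed and particle-free controls, with everything in triplicate at identical enzyme concentrations. After a common final incubation, I will add substrates and cofactors, measure without shaking and select the fastest.
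4. Holding enzymes constant, I will titrate the dots, watching for precipitation. Then I will choose enzyme ratios by simulation, using constants measured on particles, since binding can change activity.
5. I will extrapolate each curve's linear portion, plotted as NADH consumed, to the time axis. Without channeling, this lag should be τ = Σ Km,j/(Vj − v0). Here v0 is the glycerol kinase rate, and Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate. Every Vj must exceed v0.
6. Channeling should shorten that lag and protect flux from a free enzyme competing for ADP. Loading enzymes on separate dots and pooling them just before reading should lower flux.

If a step has little driving force and its substrate stays far below Km, I may need to split the cascade there and feed purified, concentrated intermediate to a second set of clusters. Otherwise, I will set the read time from the winning preparation.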